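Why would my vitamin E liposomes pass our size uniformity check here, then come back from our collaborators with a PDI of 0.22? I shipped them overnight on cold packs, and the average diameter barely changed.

Most likely, a few aggregates formed in transit, which can raise PDI while barely moving the average. In order, I'd consider:

1. Chilling or partial freezing against the packs caused aggregation or vitamin E separation. Use refrigerated packs, with padding around the vial.
2. Your checks differ. Number-weighted DLS can pass samples with a high PDI, so compare cumulants PDI and intensity plots using the same buffer, dilution and temperature. If you use NTA, converting it to intensity weighting can suppress the tails and make vesicles look uniform. Compare their PDI with (SD/mean)² from the unconverted number distribution.
3. Their sample was dusty or still cold. Have them dilute in filtered buffer and equilibrate at 25 °C for five minutes.

Run DLS on a retained aliquot, alongside one kept overnight on cold packs. If only the chilled one broadens, blame shipping. Two readings near 0.22 implicate your check or ageing, while two low readings point to their measurement.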